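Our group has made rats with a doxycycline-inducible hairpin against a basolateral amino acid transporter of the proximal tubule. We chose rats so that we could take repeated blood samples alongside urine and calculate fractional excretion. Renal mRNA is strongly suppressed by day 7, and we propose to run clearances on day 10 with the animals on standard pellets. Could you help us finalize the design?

Plan provisionally for week five, and keep the rats on doxycycline throughout, because knockdown is reversible. The hairpin cuts new synthesis but leaves existing transporter in cells that rarely divide. A stable protein could still be doing most of its job on day 10.

First, harvest pilot kidneys near weeks two, four and five. Dissect cortex away from medulla and immunoblot each membrane fraction, because cortex handles most amino acid recovery and may lose the protein more slowly. Compute the fraction lost as 1 − (normalized knockdown signal/normalized control signal). Schedule clearances when cortex approaches 90% loss, and confirm this in the rats you actually test.

Second, challenge the tubule. A week before sampling, assign knockdown rats and doxycycline-treated controls, matched for induction age, to isocaloric normal or high-protein food. Reserve capacity may conceal the leak on pellets. Calculate fractional excretion across the full amino acid panel.

I am borrowing this timing from a single mouse transporter, so let your blots overrule it. A short-lived protein would allow earlier clearances.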